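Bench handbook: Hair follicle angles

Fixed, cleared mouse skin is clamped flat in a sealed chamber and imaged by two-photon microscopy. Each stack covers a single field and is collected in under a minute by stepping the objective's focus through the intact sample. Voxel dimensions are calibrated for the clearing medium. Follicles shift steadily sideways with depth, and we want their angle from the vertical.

False tilt can build up when a block is repeatedly cut or its planes are stitched independently. This skin stays intact within one field, so neither source applies, and the ordinary measurement is appropriate.

1. Mark each follicle's centre in every plane, since using many points reduces marking error.
2. Convert the coordinates to microns, because axial and lateral voxel sizes can differ.
3. Fit a line and calculate arctan[√(Δx² + Δy²)/Δz], which includes lean in both directions.
4. Report this as the anatomical angle, summarising by animal because follicles from one mouse are not independent.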